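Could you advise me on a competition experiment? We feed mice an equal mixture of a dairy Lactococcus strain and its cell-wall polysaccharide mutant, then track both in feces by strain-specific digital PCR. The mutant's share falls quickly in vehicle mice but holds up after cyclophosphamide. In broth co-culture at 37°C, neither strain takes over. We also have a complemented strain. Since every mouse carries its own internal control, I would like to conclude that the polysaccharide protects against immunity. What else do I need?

Sharing a mouse gives both strains the same temperature, but they may tolerate it differently. Healthy mice get close to 38°C at night, and cyclophosphamide can take about a degree off. A heat-sensitive mutant could regain its share through cooling alone.

Start by growing all three strains, in broth and as dilution spots, at their routine temperature and at 36, 37, 38 and 39°C, verified to ±0.2°C. Divide mutant growth rate by parent growth rate in at least three independent runs. Look for a decline that complementation corrects.

Next, log core temperatures around the clock in both groups, starting before dosing. If relative growth is worse at vehicle temperatures, repeat the competition with an extra treated group warmed to match the controls. Losing the rescue would implicate cooling. Keeping it would leave immunity or other drug effects, including mucosal injury and altered microbiota.

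This concern rests on limited fungal lung evidence, so let your measurements decide. If relative growth and viability stay constant across your animals' range, cooling is unlikely.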